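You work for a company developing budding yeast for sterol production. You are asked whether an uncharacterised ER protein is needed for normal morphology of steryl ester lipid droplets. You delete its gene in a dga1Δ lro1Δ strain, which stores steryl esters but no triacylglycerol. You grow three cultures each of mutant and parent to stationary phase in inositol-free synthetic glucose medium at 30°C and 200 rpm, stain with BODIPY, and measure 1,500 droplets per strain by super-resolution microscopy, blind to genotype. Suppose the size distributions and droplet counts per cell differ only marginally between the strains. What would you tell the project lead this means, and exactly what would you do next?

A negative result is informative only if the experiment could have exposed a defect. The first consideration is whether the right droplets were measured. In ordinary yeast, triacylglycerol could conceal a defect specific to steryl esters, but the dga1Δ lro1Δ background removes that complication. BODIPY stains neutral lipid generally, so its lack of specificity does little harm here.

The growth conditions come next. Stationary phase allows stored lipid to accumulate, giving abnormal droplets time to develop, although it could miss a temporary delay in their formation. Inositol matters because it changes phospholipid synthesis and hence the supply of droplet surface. But would a known assembly mutant look abnormal in this strain and medium? Omitting inositol favours giant droplets in such mutants when triacylglycerol is available to fill them. Here steryl esters must supply the whole core, and if they are scarce, neither extra time nor altered surface supply need produce a visible difference. Nothing in the experiment demonstrates its sensitivity.

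Reasoning goes no further than that doubt. Limited experimental evidence in these strains indicates that droplets are few and small at 30°C, where even deleting the assembly factor seipin changes little. Growth at 37°C tends to increase ester storage and make that defect obvious, although warming also alters membrane lipids and the explanation is not settled. A seipin mutant would show whether the same holds here.

Tell the project lead that the question remains open, since these conditions risk a false negative. Next, grow mutant and parent in triplicate for 24 hours at 37°C in the same medium, and compare counts and full size distributions. Include a seipin deletion in the same background as the positive control.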